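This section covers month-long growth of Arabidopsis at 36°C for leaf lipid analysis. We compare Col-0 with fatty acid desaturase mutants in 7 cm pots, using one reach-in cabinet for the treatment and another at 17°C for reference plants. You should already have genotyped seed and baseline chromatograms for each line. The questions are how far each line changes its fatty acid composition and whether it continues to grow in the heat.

The usual approach is to turn up the temperature, leave relative humidity around 60%, and water generously. This can stall or kill plants that would grow in moister air, understating their heat tolerance by perhaps 4°C. The first three steps matter most.

1. Prove that the hot cabinet holds at least 80% humidity. Log it among the pots, because the display may not reflect conditions there. Add a humidifier or vented covers if needed, then remeasure temperature, which either can alter.

2. Match evaporative demand between cabinets, since excessive water loss is the likely cause of failure. Vapor pressure deficit in kPa equals 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in °C and RH in percent. Both 36°C at 80% and 17°C at 40% give about 1.2 kPa.

3. Pilot the settings, then maintain them throughout the exposure. No published humidity series supports the threshold, so it is a starting minimum.

4. Give seedlings seven days at 17°C before transfer so that they are established. Use continuous light at 120–150 µmol m⁻² s⁻¹.

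5. Count leaves weekly to confirm growth. Retest any stalled line at different humidities at 36°C, because dry air can mimic heat sensitivity.

6. Take expanded rosette leaves after 25–30 days. Major changes in 18-carbon fatty acids take over a week, so early harvests miss acclimation.

7. Quantify fatty acid methyl esters by gas chromatography. Summarize unsaturation with the double bond index, Σ(mol% × number of double bonds)/100. As a check on acclimation, expect wild type near 2.4 in the cool cabinet and 1.5 in the hot one, with 18:3 reduced by more than half.

8. Propagate lines separately. Seed production requires staying below about 34°C, and yield roughly halves even at 29°C.

9. Report humidity with every temperature limit, because the limit depends on it.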